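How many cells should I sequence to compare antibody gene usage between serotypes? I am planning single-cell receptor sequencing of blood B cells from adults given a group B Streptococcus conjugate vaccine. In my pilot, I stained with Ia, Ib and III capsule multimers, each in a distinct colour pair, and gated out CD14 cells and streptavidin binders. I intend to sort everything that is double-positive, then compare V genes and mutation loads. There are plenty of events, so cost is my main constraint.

Fix what enters the sort before choosing a number. Those capsules are sialylated, and some B cells seem to pick them up through Siglecs. Their receptors may have nothing to do with the vaccine, so sequencing them could blur differences in V genes and distort mutation loads. Your gates will pass them, since they are B cells that bind the actual polysaccharide in both colours.

After surface staining, add 10 µg/mL anti-Siglec-9. A reasonable, though unvalidated, incubation is 15–20 minutes on ice, with the multimers then added directly. Sort cells that display one serotype's two fluorochromes and no other probe colour. Collect broader binders separately, because some may be truly cross-reactive. Tightening the gate without blocking could discard specific cells that also hold other probes through Siglecs.

The blocker has only slender evidence behind it, and you cannot rescale your pilot by a standard factor. Repeat it on a divided sample, looking for fewer multi-serotype cells and preserved single-serotype populations in the treated half. Base your sequencing budget on that half's yield.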